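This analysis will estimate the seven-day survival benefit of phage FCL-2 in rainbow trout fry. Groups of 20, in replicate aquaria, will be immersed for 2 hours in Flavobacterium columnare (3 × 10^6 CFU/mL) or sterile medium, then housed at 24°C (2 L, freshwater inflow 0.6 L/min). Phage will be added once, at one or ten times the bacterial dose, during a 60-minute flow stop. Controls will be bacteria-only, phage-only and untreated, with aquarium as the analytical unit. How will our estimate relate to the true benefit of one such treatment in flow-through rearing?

Let's imagine that we get the wrong benefit even though the bacteria-only fish became ill and the phage-only and untreated fish stayed healthy. One thing those controls cannot show us is how long the phage remained. With 0.6 L/min entering 2 L, free phage has a half-life of roughly 2.3 minutes once flow resumes, and it falls about ten-thousandfold in half an hour. Could that make us understate the benefit? It would if we wanted the effect of continuous exposure, but we are asking about one treatment in flow-through rearing, and washout is part of that treatment. The phage has an hour to reach bacteria on the skin and gills, where it can be retained and multiply, while the same flow removes free bacteria. If protection fades because the rest is flushed away, we are right to count that.

Working back another step, we reach the flow stop. If we assume roughly 10 g of fry using 0.5 mg of oxygen per gram per hour, they consume about 5 mg of the 17 mg available at 24°C. That is a tolerable stress, although larger fry would need aeration. It would bias us only if it worsened disease and differed between groups, so the control aquaria should get the same pause.

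We might also miss phage splashing into bacteria-only aquaria and protecting those fish. But a stray droplet carries a tiny fraction of the dose into a tank being rapidly flushed with fresh water, so appreciable protection is unlikely.

We should therefore expect the seven-day survival difference between treated and bacteria-only aquaria to be a fair estimate of the true benefit of one treatment at each dose, with no systematic understatement from washout. It applies to this challenge, treatment timing, temperature and exchange rate.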